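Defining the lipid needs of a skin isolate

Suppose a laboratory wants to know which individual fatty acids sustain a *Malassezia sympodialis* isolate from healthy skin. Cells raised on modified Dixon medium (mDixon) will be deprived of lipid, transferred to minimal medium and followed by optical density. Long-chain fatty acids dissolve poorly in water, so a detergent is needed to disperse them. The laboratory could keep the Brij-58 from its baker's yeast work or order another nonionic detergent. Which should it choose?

The better starting choice is 1% Tergitol NP-40. In reference strains of *M. furfur* and *M. pachydermatis*, it supports growth with oleic or palmitic acid and gives none alone. With Brij-58, starved cells in minimal medium can fail to grow, so a usable nutrient is scored as unusable. This failure is unexplained and only thinly documented beyond *M. furfur* on oleic acid. For *M. sympodialis* it is a risk, and the first plate should check which carrier suits the isolate.

Begin by suspending mDixon colonies in Tween-free water, since Tweens contribute mixed fatty acids. One workable starvation is three days at 33°C and 180 rpm, with about 5 million cells/ml in glucose, ammonium nitrate and salts, free of lipid and detergent. The reference strains lose about half their viability in a week, and another species may decline faster.

Prepare 10 mM fatty acid stocks in 10% detergent, warm and filter them, and rewarm saturated ones before use. Tenfold dilution into minimal medium gives 1 mM acid in 1% carrier. Inoculate six conditions in a 96-well plate: Tergitol, Brij-58 and no detergent, each with and without 1 mM oleic acid. Add an mDixon control and a cell-free blank for each supplement.

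Record OD600 hourly for 72 hours at 33°C and subtract the blanks. Verify growth by microscopy, especially when extending the assay to saturated chains of 16 or more carbons, whose aggregates also scatter light. A small increase counts only when it exceeds the matching carrier-only control, because cells may bring lipid with them.

Growth without lipid calls for more washing or starvation. Growth in mDixon alone calls for trying palmitic acid or 2 g/l ox bile in Tergitol, or a richer basal medium. Failure in mDixon calls for a fresh inoculum. The laboratory should therefore order Tergitol and use it for the full panel if this plate shows clear fatty-acid-dependent growth in it.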